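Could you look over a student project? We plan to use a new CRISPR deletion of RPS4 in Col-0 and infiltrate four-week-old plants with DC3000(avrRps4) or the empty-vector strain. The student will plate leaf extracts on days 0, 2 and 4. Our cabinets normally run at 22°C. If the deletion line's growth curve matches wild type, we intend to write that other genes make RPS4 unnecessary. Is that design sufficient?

Add a cabinet at 24°C before drawing that conclusion. In Col-0, backup resistance, some of it from SNC1, hides the loss of RPS4 at 22°C. Two degrees warmer, a knockout is fully susceptible and wild type remains resistant. Labs don't all get the same result, and the effect isn't established for a new allele like yours, so have the student test it.

Raise and infect both lines at each temperature, with both strains and with equal light and humidity. Then repeat with the cabinet settings exchanged. Score protection as the fall in log count with avrRps4 relative to empty vector.

Look at wild type first. If it is unprotected, cool down or fix the assay. If the deletion loses equal protection in both cabinets, use either. If it stays fully protected in both, you still can't distinguish a lasting backup from a gene that plays no part. If it loses more at 24°C, quantify RPS4's role there and report both temperatures, naming the accession.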